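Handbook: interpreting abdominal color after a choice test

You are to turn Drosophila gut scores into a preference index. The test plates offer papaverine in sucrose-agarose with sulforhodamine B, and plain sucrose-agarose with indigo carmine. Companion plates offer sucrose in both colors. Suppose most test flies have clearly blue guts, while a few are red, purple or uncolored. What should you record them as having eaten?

1. Confirm the labels on the plate record. Trouble can arise when papaverine is in the blue food, because such food appears to make indigo carmine less visible over time and feeding on it could be overlooked. Here papaverine is in the red food, so the ordinary reading applies.
2. Record blue flies as having eaten plain sucrose. That food is the only source of blue on the plate, and the color is plainly there.
3. Record red flies as having eaten papaverine food and purple flies as having eaten both. List uncolored flies separately, since they show no choice.
4. Calculate (blue − red)/(blue + red + purple) for each plate, because the plate is the replicate. A mostly blue plate gives a positive value.
5. Calculate the same index for the companion plates, which estimates how much preference the dyes produce by themselves.

Enter the counts as scored, and report that most flies fed on plain sucrose, with the companion value alongside.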